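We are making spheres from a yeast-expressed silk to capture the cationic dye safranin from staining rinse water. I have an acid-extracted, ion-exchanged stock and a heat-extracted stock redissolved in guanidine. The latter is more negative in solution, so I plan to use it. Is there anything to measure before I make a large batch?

Compare finished spheres, because assembly can reverse that ranking. Acid-extracted silk spared guanidine can produce spheres around twice as negative that bind roughly 70% more doxorubicin. The evidence is slim, so test safranin yourself.

Salt out each stock in ten volumes of 2 M potassium phosphate, pH 8, and measure sphere zeta potential in 10 mM NaCl. Incubate 1 mg overnight with 1 ml of 25 µg/ml dye, and choose whichever removes more. Reprocessing the stock through precipitation and guanidine thiocyanate evens out size and texture, but charge and uptake would need rechecking.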